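# Match soil moisture by suction when comparing earthworm tests

In earthworm reproduction tests, the same percentage of maximum water holding capacity (WHCmax) gives different suctions in different soils, because their pores differ. Artificial soil with 10% peat reaches pF 1.6 (−40 hPa) at about 55% of WHCmax, whereas natural soils from loamy sand to silty clay loam can need roughly 65–80%. At 60%, estimated suction in fine soil can be tens of times higher. The usual 40–60% rule can therefore confound soil type with water availability.

To compare soils, match their suction:

1. Pack each sieved soil as in the test vessels. Measure dry bulk density and water retention in triplicate, from pF 0 to at least 2.5.
2. Fit a van Genuchten curve, or a bimodal curve if that fits poorly.
3. Read volumetric water content at pF 1.6. Multiply by water density and divide by dry bulk density to get the gravimetric target, even if it exceeds 60% of WHCmax.
4. Dose natural soil while air-dry or slightly moist, then bring each vessel to target separately to limit compaction. Count existing water and dosing solution toward the total.
5. Check water content in worm-free vessels after two days, and keep it within 10% of the target value.

Without a curve, try starting near 70% of WHCmax, or 75% for fine soils, and adjusting to −40 hPa with a tensiometer. This shortcut is unvalidated.

At pF 1.6, Eisenia fetida gives valid controls and reproduces about as well in these natural soils as in artificial soil. This moisture is workable, but not shown to improve reproduction over the usual rule. High suction may suppress reproduction, as it does in other earthworms, but E. fetida might do equally well at 60% given suitable soil and food.

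To learn whether moisture limits reproduction in your soil, run eight untreated vessels each at 60% and pF 1.6, alongside artificial soil, with the same worm batch and food. If pF 1.6 gives more juveniles beyond replicate scatter, 60% is too dry. If it gives fewer, or both trail artificial soil badly, check aeration, compaction, pH and contamination. If both do equally well, still match suction for comparisons, because moisture may change chemical uptake.

Suitability is not established for other species, heavy clays or artificial soil with 5% peat. Sandy soil can approach saturation at pF 1.6, so watch aeration. Toxicity can still differ severalfold between soils at equal suction.

Keep the usual rule if you use only artificial soil with 10% peat. If a soil reaches pF 1.6 within 40–60%, use that particular percentage. When comparing soils, set them all to pF 1.6.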